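When two things can each sustain a state, removing one makes it look irrelevant. The adhesion protein vinculin is held shut by two internal contacts. Weaken just one and it still fails to form droplets with its partner talin, as though opening it were no use. Disrupt both and droplets appear.

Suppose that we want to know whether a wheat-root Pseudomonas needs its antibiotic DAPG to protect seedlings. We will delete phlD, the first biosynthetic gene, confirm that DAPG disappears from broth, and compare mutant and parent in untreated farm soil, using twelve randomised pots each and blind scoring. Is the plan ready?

The deletion closes only one way into the pathway, and a second could keep it running.

| Part | Vinculin | Wheat isolate |
|---|---|---|
| Removed | One contact | Internal supply of the precursor phloroglucinol |
| Remaining | The other contact | Possibly external precursor, finished by PhlABC |
| Persisting | The closed state | Protection |
| False inference | Opening is irrelevant | DAPG is irrelevant |

This bypass probably operates in P. protegens on peas, but is only a suspicion in wheat. Unlike vinculin's contacts, the two supplies converge on one step, so a single well-placed deletion blocks both.

Unchanged protection without phlD would be inconclusive, so add an in-frame phlA deletion in the same parent before sowing. Grow all three strains with and without phloroglucinol, starting at 50 µg/mL in agar and checking that this dose is not inhibitory, then measure DAPG. If feeding rescues the phlD mutant but not the phlA mutant, and only the latter protects poorly, external precursor is the likely explanation.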